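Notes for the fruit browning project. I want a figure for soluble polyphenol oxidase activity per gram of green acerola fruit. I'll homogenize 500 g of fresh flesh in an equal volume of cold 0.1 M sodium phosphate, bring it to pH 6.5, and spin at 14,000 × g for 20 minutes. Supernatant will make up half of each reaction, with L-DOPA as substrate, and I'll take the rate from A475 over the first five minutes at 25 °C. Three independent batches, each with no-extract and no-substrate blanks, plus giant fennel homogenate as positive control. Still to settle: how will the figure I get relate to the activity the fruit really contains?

At homogenization, the enzyme leaves the plastids and meets the contents of the vacuole. It experiences a spell of acidity until the pH is adjusted, along with phenolics that could bind it. Either might cost some activity, although cold and prompt adjustment should keep the loss partial. The more important companion is ascorbate, which makes up roughly 2–4% of green acerola flesh, or about 100–200 mM.

During the spin, the enzyme and the ascorbate both stay in the supernatant. Some ascorbate will oxidize, but a cold, closed tube holds far too little oxygen to remove much. After twofold dilution in buffer and another twofold in the cuvette, the enzyme is still surrounded by roughly 25–50 mM.

When L-DOPA arrives, the enzyme may well turn over, but each dopaquinone is reduced back to L-DOPA before it can become the dopachrome read at 475 nm. Colour appears only once the ascorbate is nearly exhausted, and even a few tenths of a millimolar can cause an obvious lag. Here there is about a hundred times that. Air-saturated buffer holds only about 0.25 mM oxygen, so the cuvette would run out of oxygen long before it ran out of reductant. Ascorbate can also inactivate the enzyme directly during the wait. Meanwhile, the blanks will be flat and the fennel, in its own tube, should work normally.

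The figure will therefore be at or near zero in all three batches, whatever activity the fruit contains, and no correction factor can recover it. The supernatant should be promptly desalted by gel filtration, or precipitated with ammonium sulfate and thoroughly dialysed, with volumes tracked for the per-gram calculation. Mixing fennel enzyme with each preparation provides the check: crude acerola extract should abolish its colour formation, while adequately cleaned extract should not. A lag-free rate proportional to extract volume then estimates the recoverable soluble activity.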